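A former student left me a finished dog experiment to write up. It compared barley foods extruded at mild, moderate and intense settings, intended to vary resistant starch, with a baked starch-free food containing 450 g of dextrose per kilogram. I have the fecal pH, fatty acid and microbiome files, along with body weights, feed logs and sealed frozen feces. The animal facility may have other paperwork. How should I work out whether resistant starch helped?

Ask the facility for stool records today, because the paper hinges on them. That baked food carries enough sugar to cause diarrhea, presumably by pulling water into the intestine. Affected dogs can show less acidic feces, scant fatty acids and many altered taxa, so any tolerated barley food would appear beneficial beside it. This is not a uniform finding among research groups, and you should establish what happened in yours.

Meanwhile, dry weighed portions of the frozen feces, and list dry matter, intake and weight change under each diet. Wetter feces, leftovers and weight loss on the baked food would support intolerance. Divide each wet acid value by its dry matter fraction, remembering that this adjusts only for dilution.

If diarrhea is confirmed, present it as the likely reason the control stands apart. If no records survive, state that it remains a likely explanation. In both cases, base your conclusions on pairwise comparisons among the tolerated barley foods, using their measured resistant starch. When amounts are small, even fourfold differences may yield similar total acids and communities. Note also that extrusion changed along with dose.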